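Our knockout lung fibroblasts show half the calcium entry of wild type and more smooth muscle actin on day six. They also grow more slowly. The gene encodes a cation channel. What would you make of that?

The channel may contribute to calcium entry, but I wouldn't conclude that yet, because by day six you are comparing cells in different states. Slower growth leaves the knockouts sparser, sparse fibroblasts tend to become myofibroblasts, and that conversion can itself change calcium handling.

I would consider three explanations, in this order:

- The differences are secondary to growth and density. Seed both genotypes at three densities, say 5,000, 10,000 and 20,000 cells per square centimeter, and compare at matched final counts. If the gaps close, density explains much of the result.
- The channel supports entry directly, and losing it slows growth or favors differentiation. The deficit should then be present on day one or two, before actin diverges, and a selective blocker should reproduce it in wild type while doing nothing in knockouts.
- The channel changes the driving force or store content. Compare thapsigargin-evoked release, and repeat the add-back in high potassium to roughly equalize membrane potential. Entry will shrink in both, but losing the genotype difference would point to voltage.

The most useful next experiment combines the density series with measurements on days two and six, using at least three littermate pairs matched for passage and serum lot. Fix the imaged coverslips and stain for smooth muscle actin and nuclei. Gridded coverslips let you find the same cells again and ask whether knockouts still show less entry at the same actin level. An EdU pulse and a viability stain will separate slower division from cell loss.

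Reduced calcium entry is more often linked to less myofibroblast differentiation, as with loss of TRPV4 or TRPC6, so your result would be interesting if it survives these controls. Rescue by re-expression, alongside a pore-dead mutant, would then be the strongest evidence. If you can't match the cultures, use acute knockdown in wild-type cells and measure before growth diverges.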